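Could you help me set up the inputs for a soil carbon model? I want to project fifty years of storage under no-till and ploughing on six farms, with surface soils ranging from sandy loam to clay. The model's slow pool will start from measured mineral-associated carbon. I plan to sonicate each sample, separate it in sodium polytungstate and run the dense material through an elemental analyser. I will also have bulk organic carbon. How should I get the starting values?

Your projections will inherit any error in the slow pool, so measure the dense fraction without washing it. The customary three water washes remove about a tenth of total soil organic carbon, varying by soil from almost none to a fifth. Your slow pools would start too small, and by different amounts on different farms.

First analyse the polytungstate powder for carbon and nitrogen, since some will stay in each sample, and ask whether the analyser tolerates it. After separation, draw off the liquid, then dry, weigh and homogenise the fraction, salt and all. Remove any carbonates by acid fumigation in a hood.

Each starting pool is carbon concentration × fraction mass ÷ starting dry soil mass. Include the salt in both concentration and fraction mass, and its dilution cancels. Compare the summed pools with bulk carbon, expecting a modest shortfall.

If the model also needs nitrogen, check that recovery separately, because some polytungstate adds nitrogen. For carbon, initialise all six farms from the unwashed values.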